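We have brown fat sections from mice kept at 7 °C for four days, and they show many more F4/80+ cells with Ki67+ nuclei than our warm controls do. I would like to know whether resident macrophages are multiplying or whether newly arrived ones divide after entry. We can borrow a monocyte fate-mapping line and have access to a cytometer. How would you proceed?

First establish that the dividing cells are macrophages. Cold brown fat gains monocyte-derived dendritic cells that also stain for F4/80, and your reporter would label monocyte descendants of both kinds. Single-cell evidence, though limited to one depot and time point, assigns most proliferation to dendritic cells.

Give a two-hour EdU pulse on day four and run flow. Exclude eosinophils and monocytes, gate CD64+MerTK+ macrophages, then gate CD11c+MHCII+ dendritic cells from what remains. Trace the origin of dividing macrophages only if their own labelling increases. Your sections currently show cycling "F4/80+ myeloid cells".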